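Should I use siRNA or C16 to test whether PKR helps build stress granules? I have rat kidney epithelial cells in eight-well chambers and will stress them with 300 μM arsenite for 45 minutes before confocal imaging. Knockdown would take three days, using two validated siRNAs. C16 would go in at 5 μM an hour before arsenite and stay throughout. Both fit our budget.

The second option asks one compound, at one dose, to stand for the loss of one protein. Whenever a blocker also reaches another process feeding the readout, its target gets credit for both.

Embryologists meet this with Smad6, used to block BMP signalling in sea urchins. Slightly too much also suppresses responses to a second signal, Nodal, probably through related machinery, and the embryo changes far more than BMP loss would explain.

Your readout depends on stress signalling, but also on whether released mRNA condenses. If C16 hinders the latter, PKR will look essential even though arsenite works mainly through HRI.

Use the siRNAs. In your cells, that C16 schedule leaves few or no granules while eIF2α phosphorylation stays high. As with actinomycin D, HuR and TIA-1 move out of the nucleus. They may soak up the free mRNA, though the evidence is correlative.

Confirm knockdown, include a non-targeting control, and measure phosphorylated eIF2α alongside granules marked by endogenous YB-1. If you add a C16 arm, stain HuR with and without arsenite and divide mean nuclear by mean cytoplasmic intensity per cell. A ratio below vehicle means that granule loss in that arm cannot safely be assigned to PKR.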